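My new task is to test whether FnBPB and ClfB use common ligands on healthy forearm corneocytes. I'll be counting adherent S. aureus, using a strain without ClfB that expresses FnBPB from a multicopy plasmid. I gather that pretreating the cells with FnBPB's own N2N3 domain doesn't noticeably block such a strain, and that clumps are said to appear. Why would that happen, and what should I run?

The cause isn't settled. The added domain might link corneocytes to FnBPB on the bacteria and so conceal a block. It might also be partly inactive, or come off in the wash. Seeing clumps wouldn't prove the first idea. Whatever the reason, I can't count that failure as evidence against binding.

ClfB N2N3 does reduce adherence in this system, and it addresses my question directly. I'll put 100 µL at 6 µM on a quarter strip for 40 minutes at room temperature, wash with 1 mL of PBS and let it dry for five minutes. Then I'll add 100 µL of exponential-phase bacteria, OD600 1.0 in PBS, for an hour at 37 °C. Each donor will also supply cells for no pretreatment, for nonbinding ClfA N2N3 at 6 µM, and for an adhesin-negative strain. I'll score totals and clumps blind.

Both adhesins bind loricrin, but ClfB binds other things too. If ClfB inhibits and ClfA doesn't, I'll report support for shared ligands without assigning the effect to any one protein.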